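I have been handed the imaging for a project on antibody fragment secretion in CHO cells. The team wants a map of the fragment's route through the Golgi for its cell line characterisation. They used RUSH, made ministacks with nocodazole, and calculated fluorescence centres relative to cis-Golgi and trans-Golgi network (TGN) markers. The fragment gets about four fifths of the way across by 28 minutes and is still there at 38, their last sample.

What could produce four fifths? The centre is a weighted mean, Σfᵢxᵢ, with fᵢ the share of fragment at position xᵢ. Everything could sit at 0.8, or 20% could sit at 0 and 80% in the TGN at 1. Biotin release does not switch off, so a replenished cis pool is plausible. Measuring additional stacks cannot distinguish these cases.

My priority is a longer chase. I will start with 60 minutes and add later samples, since hamster cells may keep different time. The useful endpoint has an empty ER and enough Golgi signal to measure. Even with cycloheximide, I must wait for the backlog.

I also want galactosyltransferase alongside GM130 and the TGN marker, to see whether the fragment first coincides with the trans-Golgi and later leaves it behind. Broad profiles in individual stacks would hint at two populations.

To see those populations directly, I will request immunogold electron microscopy at 35 minutes. We need gold percentages for each cisterna and the TGN from about 20 stacks, with GM130 marking the entry side. I will define the TGN by its tubulovesicular shape past the last cisterna, because a marker may overlook subdomains.

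Then I need the history of the molecules actually secreted. I will add a furin site where cutting clearly changes the band size, and immunoblot lysate and supernatant at intervals. Mainly full-length fragment in cells with only processed fragment outside would favour TGN transit. Full-length fragment outside would leave me weighing bypass against inefficient cleavage and broken cells. Furin acts beyond the Golgi too, so I need both kinds of microscopy to agree with the blot.

This reasoning rests mostly on HeLa work, and reports from other labs are mixed, so I must check it in CHO. For now I will write that the fragment progresses from cis to trans, with TGN passage likely but untested.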